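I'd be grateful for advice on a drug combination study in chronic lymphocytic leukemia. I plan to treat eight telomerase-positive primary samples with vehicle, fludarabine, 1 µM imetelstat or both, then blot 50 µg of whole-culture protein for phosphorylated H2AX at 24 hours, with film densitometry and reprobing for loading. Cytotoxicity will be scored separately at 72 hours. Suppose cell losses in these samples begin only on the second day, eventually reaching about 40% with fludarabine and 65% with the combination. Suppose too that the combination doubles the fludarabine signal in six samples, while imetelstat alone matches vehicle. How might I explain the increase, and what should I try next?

Phosphorylated H2AX reports signaling at DNA damage, so a doubling could reflect more lesions, slower repair or DNA cleavage during apoptosis. The last deserves consideration because whole-culture lysates include dying cells, and the combination eventually kills more. Apoptotic nuclei can be very bright: at roughly ten to twenty times the signal of a damaged living cell, an extra 5 to 10% of cells would need to be fragmenting their DNA at harvest to double the band. Here, however, losses begin only on the second day, and fragmentation generally precedes loss by just a few hours. The additional 25 percentage points of death, spread over about two days, would put only a few percent more cells in that stage at once, and fewer at 24 hours, when death has barely begun. Early apoptosis could contribute, but it is less likely to explain the whole increase.

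Telomere erosion is a poor explanation, since it requires many divisions and these cells scarcely divide in culture. The lack of a signal with imetelstat alone also argues against substantial independent damage.

The likeliest reading is that imetelstat increases the persistence or amount of fludarabine-induced damage in the six responding samples, ahead of the extra killing. Impaired repair is a reasonable working hypothesis, whether through a telomerase function unrelated to telomere length or a direct effect of the oligonucleotide on repair proteins such as Ku and DNA-PK. The next experiment should be a fludarabine pulse and washout with or without imetelstat, following H2AX and 53BP1 foci and comet tails within the first day. Slower resolution would support a repair defect, and co-staining for cleaved caspase-3 would confirm that the signal lies in non-apoptotic cells. A mismatched oligonucleotide, a telomerase activity assay and a blot for DNA-PK autophosphorylation would then help identify the target.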